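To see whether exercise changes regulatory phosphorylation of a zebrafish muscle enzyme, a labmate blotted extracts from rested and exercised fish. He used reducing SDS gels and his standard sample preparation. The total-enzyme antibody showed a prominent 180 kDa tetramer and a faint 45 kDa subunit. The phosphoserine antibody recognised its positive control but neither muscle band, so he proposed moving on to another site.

It is too soon to abandon this site. Nearly all the enzyme reached the membrane as a tetramer, and a complex that resists SDS may shield a phosphosite while another antibody binds perfectly well. His control shows that the antibody works, but says nothing about access within the tetramer.

He should deliberately release the subunits and probe them. From each extract, he should keep one normally prepared aliquot and give matching aliquots lengthy incubations in reducing 2× SDS loading buffer. An exploratory series is 5, 15, 30 and 60 minutes at 95°C, switching to longer, cooler treatment if the enzyme degrades or clumps. The right condition is the least harsh one that leaves almost no tetramer and a correspondingly stronger 45 kDa band.

He can then compare treated and normal aliquots with both antibodies. Phosphoserine signal appearing on the released monomer would support masking, which is sparsely documented and needs this direct check. The treatment would be unsuitable for a heat-labile modification such as phosphohistidine.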